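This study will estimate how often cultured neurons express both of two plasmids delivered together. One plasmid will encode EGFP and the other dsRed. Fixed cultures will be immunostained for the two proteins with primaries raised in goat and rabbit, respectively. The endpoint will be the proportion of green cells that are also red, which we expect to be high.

Scoring will begin only after the stain has been tested on single-reporter cultures. With one combination of goat anti-EGFP and rabbit anti-RFP, cells expressing EGFP alone appear double-positive, whereas dsRed cells show only red. The anti-RFP may be binding EGFP, or a secondary antibody may be cross-reacting. A direct count could therefore deliver the high proportion we expect even if few cells expressed both plasmids.

EGFP-only and dsRed-only cultures will receive all primaries and secondaries and will be imaged at the study's acquisition settings. The EGFP-only culture is the deciding control, since the dsRed-only culture looks clean even when this error is present.

Red signal in EGFP-only cells will disqualify the antibody set. We will then adopt a different combination and repeat both controls on it in full, as a new anti-RFP by itself might leave the problem in place. Experimental cultures will be stained and counted afresh.

When EGFP-only cells show no red and dsRed-only cells are cleanly detected, we will report double-positive cells divided by all green cells.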